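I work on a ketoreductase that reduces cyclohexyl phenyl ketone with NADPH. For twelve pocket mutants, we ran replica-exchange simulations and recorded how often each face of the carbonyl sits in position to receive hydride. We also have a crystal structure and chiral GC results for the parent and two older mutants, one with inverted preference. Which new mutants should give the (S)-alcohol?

Face populations like yours come from a force field that describes intact reactants and keeps unbonded atoms apart. Replica exchange explores those states thoroughly, but never shows a partly transferred hydride. Your carbonyl carries a bulky ring and a conjugating one, so the contacts and orbital overlap that select the product may be absent from every frame.

Compare the competing transition states in a quantum chemical cluster. Include the ketone, the cofactor's nicotinamide portion, catalytic residues and pocket walls, aiming for 300–350 atoms. Cap the cuts and freeze selected peripheral atoms. Optimize the bound reactant and the transition state on each face at B3LYP-D3(BJ)/6-31G(d,p). Compute zero-point and SMD terms there, with dielectric constant 4, and add them to 6-311+G(2d,2p) single points. With ΔΔE = E(R-forming) − E(S-forming), ee ≈ tanh(ΔΔE/2RT). Pick large positive gaps with reasonable barriers.

I am extrapolating from limited experience with epoxide hydrolysis, so test both the energies and the populations on your three measured enzymes. Neither should eliminate a mutant unless it captures the known inversion.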